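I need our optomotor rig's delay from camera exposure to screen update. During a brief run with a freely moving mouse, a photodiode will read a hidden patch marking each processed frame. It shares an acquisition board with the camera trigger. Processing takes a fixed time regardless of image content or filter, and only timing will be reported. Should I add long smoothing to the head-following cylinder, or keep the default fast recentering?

Clock mismatch is the obvious worry, but your shared board removes it. You do have a display that responds to an animal that responds to the display, and such pairs can drive each other into oscillation. Quick cylinder shifts can startle a mouse, probably by appearing to loom, and its reactions cause further shifts. In an acuity test, that could lower the score.

To bias a result, however, the loop has to alter something that the result depends on. Your frames take the same time to reach the screen whether the mouse is still or jerking about, and you aren't scoring its behaviour. Some agitation may well occur, but it cannot change the delay.

Keep the default, and measure the interval from each camera trigger to its matching photodiode signal.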